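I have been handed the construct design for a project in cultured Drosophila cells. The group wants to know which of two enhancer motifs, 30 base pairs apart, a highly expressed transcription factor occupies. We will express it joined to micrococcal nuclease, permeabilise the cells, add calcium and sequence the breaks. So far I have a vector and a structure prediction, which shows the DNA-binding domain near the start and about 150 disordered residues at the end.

My first instinct is to trim the linker so that cuts land closer to the motif, but that assumes the linker is the whole tether. At this C-terminus I already have 150 flexible residues. Removing 25 takes the total from about 183 to 158, so I would expect nearly the same spread. If the tail actually packs against something far from DNA, trimming could cost me the signal altogether.

I will therefore keep all 33 or so residues, FLAG repeats included. The more promising change is the anchor point. The N-terminus is close to the binding domain, so I will tag each end separately with the long linker.

Before making stable lines, I need to see calcium-dependent cutting beyond that of free nuclear nuclease. Then I will subtract the normalised free-enzyme signal and average cuts over strong, isolated motifs in one orientation. That single-site shape, plus mutations of each enhancer motif, should let me interpret the pair.

The linker guidance comes from a handful of yeast factors, so any short version I try here gets a long-linker control.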